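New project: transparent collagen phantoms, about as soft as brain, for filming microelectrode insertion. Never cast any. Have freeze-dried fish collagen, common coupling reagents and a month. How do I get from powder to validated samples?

I would crosslink acid-dissolved collagen with EDC/NHS, skipping neutralizing buffer because fibrils scatter light. Hold the NHS:EDC molar ratio at 0.1, since 0.5 to 1 makes stiffness less predictable, and vary EDC to reach a storage modulus around 0.3 to 1 kDa. First check that your powder is acid-soluble collagen, since hydrolyzed peptides will not gel usefully.

In week one, dissolve it at 10 to 20 mg/mL in dilute HCl (final pH 3) at 4 °C for a day or two, then centrifuge out bubbles. Keep it cold, as fish collagen can denature near room temperature. Avoid acetate, Tris and phosphate, which interfere with coupling.

In week two, screen 1 mL batches at 3 mg/mL with 22, 50 and 100 mM fresh EDC, holding NaCl constant. For tilapia collagen, expect roughly 0.15 to 1.5 kPa. Stiffness levels off with more EDC, while 10 mM is too little for a stable gel. Your collagen may differ, so try 5, 10 and 15 mg/mL if gels stay too soft. Mix on ice, cast promptly and cure sealed overnight at 25 °C (cooler for cold-water species). Wash in PBS before judging clarity, since gels can cloud or shrink.

In week three, measure each dose at 1 Hz and 1% strain, or by indentation (Young's modulus is about three times shear modulus). Interpolate to your target and confirm with three independent batches. Check that the electrode tip is sharp through the full viewing depth.

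Use week four for filming in flat-sided cuvettes at a fixed speed. Matching stiffness does not guarantee matching puncture behavior, so compare insertion force with brain tissue or 0.6% agarose, the usual, slightly hazy fallback.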